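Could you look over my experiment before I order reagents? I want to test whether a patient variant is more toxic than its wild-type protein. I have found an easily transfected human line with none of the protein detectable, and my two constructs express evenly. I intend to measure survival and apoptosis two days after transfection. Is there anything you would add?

Cells without your protein may express a paralog doing its job. Wild type could then become toxic through excess combined activity, concealing the variant's own harm. This is sparsely documented, so check your line. If a relevant paralog is plentiful, transfect vector, wild type and variant 24 hours after control or paralog siRNA, using a knockdown that vector cells tolerate. Confirm depletion, and divide readings by the corresponding vector value. Look for wild-type toxicity disappearing while variant toxicity remains, which points to a toxic gain of function.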